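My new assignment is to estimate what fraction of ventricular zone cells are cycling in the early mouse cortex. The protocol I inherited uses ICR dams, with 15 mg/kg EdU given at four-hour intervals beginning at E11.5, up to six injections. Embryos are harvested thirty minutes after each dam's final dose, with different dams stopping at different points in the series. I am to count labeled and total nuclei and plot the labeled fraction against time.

Repeated maternal EdU dosing can cost a litter at delivery or during nursing, so survival limits the schedule whenever offspring must grow up. If I needed adults labeled at this stage, six doses four hours apart would leave me almost none, and I would switch to four doses six hours apart.

My embryos come out half an hour after the last injection, about a week before birth. Stillbirth and abandonment cannot remove any of my samples. What I need is an interval short enough that cycling cells are unlikely to slip through S phase unlabeled, so I will keep the protocol as written.

For each embryo, I will divide EdU-positive ventricular zone nuclei by all nuclei in that zone, using the same cortical region throughout. I will average within litters, plot those values against time since the first dose, and read the cycling fraction from the plateau, provided the curve levels off.

Tissue toxicity remains possible even over a day. I will look for excess dying cells or a thinner ventricular zone against stage-matched vehicle controls, as I normally would.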